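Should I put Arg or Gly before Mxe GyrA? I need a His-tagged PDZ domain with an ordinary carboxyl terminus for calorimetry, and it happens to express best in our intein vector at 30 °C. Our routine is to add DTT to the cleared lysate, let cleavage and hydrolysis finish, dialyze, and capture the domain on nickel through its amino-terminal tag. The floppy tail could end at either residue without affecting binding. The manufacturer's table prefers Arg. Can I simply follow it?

Pick Arg and let cleavage run to completion, because easy cleavage is just what your preparation needs.

The table can mislead people who want a thioester for ligation. At your expression temperature, as much as half of an Arg, Lys or Gln fusion may hydrolyze before harvest, and the resulting free acid is useless to them. They are often better off starting with Gly, though reports are mixed and they should check a harvest gel.

You want the free acid, and you collect it by a tag on the domain itself. Any molecule released inside the cell is therefore the correct product, and it binds nickel along with those released later by DTT. Early cleavage takes nothing from your yield.

Follow your routine, using a gel to see that the fusion band has disappeared. Remove the DTT thoroughly before loading the nickel column. Any remaining fusion also carries the His tag, so separate it by size exclusion. Finally, confirm by intact mass that the DTT adduct has fully hydrolyzed.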